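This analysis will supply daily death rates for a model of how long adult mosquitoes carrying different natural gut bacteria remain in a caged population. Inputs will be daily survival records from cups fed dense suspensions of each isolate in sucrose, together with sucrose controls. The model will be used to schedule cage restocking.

Ordinarily, rates come from cups where the suspension is the sole liquid, which builds in water restriction that sucrose controls never experience. Mild isolates may lose over a week of host survival and harsh ones only days, so no common offset can repair the forecast. We will therefore estimate rates from cups with continuous, separate sterile water. Because evidence for these magnitudes is sparse, every treatment will also have matched cups without water. We will report the difference in medians and test the isolate-by-water interaction, accounting for cup and cohort, without pooling conditions.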